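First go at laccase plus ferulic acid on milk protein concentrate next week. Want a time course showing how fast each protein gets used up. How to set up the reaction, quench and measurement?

I'd start with 3% protein, hydrated overnight, at pH 6.5 and 40 °C, with 2 mM ferulic acid and about 30 U laccase per gram of protein. Stir with plenty of headspace, since it needs oxygen. Pilot the dose, as many fungal laccases are slow at this pH. Include untreated, laccase-only and ferulic-acid-only controls.

Sample at 0, 5, 15, 30, 60, 120 and 240 minutes straight into reducing SDS buffer, and heat at 95 °C for five minutes. Run SDS-PAGE within the stain's linear range and plot each monomer band against time as a percentage of time zero.

Reversed-phase HPLC separates the caseins better (quench into guanidine with DTT and freeze), but polymers and ferulic acid products can elute under the monomers. Check it against the gels, and record 320 nm alongside 214 nm to spot adducts.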